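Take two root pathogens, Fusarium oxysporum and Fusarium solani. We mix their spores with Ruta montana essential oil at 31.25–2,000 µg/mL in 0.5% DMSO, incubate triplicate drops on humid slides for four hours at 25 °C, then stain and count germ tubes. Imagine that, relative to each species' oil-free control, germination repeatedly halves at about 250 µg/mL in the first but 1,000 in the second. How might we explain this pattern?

The slide germination test was developed for fungicides such as copper compounds, which stay in the drop. Reading its dose as a concentration also assumes that the material is dissolved. Ruta montana oil meets neither condition well, since it is usually rich in 2-undecanone and related ketones, which are somewhat volatile and sparingly soluble.

With only 0.5% DMSO, much of the oil at 250–1,000 µg/mL will probably be droplets, and some will escape into the chamber. Quadrupling the dose therefore need not quadruple exposure, although it increases droplet contact, supplies more of the soluble constituents and replenishes losses. This could substantially distort the size of the difference. To create the difference, however, delivery would have to be consistently poorer for one species, which is unlikely with the same dilutions, drop sizes and spore densities.

The test also assumes that controls have had time to germinate. Four hours is early for Fusarium, so a delay can score as inhibition, particularly in a slower species. Normalising to each control corrects for different baseline germination, though not entirely for different lag times. Timing would be a serious explanation if the F. oxysporum controls had barely begun germinating while those of F. solani had finished. The existing control counts will show this, and a repeatable halving point suggests that germination is sufficient to measure.

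The likeliest explanation is that early germination of this F. oxysporum isolate is more sensitive to the oil. Lipophilic ketones plausibly disturb spore membranes, while F. solani may tolerate them better through differences in spore size, wall or membrane composition, efflux or detoxification, which these counts cannot distinguish. The result is best reported as a roughly fourfold difference in nominal half-inhibitory concentration at four hours. Later counts and washout would show whether the spores are delayed, arrested or killed.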